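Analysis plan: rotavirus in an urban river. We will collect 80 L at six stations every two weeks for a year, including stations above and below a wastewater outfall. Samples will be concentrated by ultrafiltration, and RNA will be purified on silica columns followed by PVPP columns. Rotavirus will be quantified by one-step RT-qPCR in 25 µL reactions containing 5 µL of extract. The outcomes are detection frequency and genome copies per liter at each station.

Reactions and standards will contain T4 gene 32 protein (gp32) at 25 ng/µL in addition to non-acetylated bovine serum albumin (BSA) at 400 ng/µL. BSA alone often does little against the humic material remaining after cleanup, so stations rich in it could appear to carry less virus. Including gp32 may recover enough cycles to raise the signal tens to hundreds of times.

Because that expectation rests on little evidence and is not borne out in every laboratory, we will verify it first. The most inhibitory extracts and clean water will receive equal rotavirus RNA spikes and be run in triplicate on one plate with each protein, both or neither. We will adopt the formulation with the fewest failures and smallest delay.

Thereafter, every sample will have a rotavirus spike control. Delay is defined as extract threshold cycle minus water threshold cycle, adjusted for native target. Samples delayed by more than two cycles will be diluted or repurified and retested. Persistently inhibited negatives will be listed as inconclusive and excluded from detection frequencies.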